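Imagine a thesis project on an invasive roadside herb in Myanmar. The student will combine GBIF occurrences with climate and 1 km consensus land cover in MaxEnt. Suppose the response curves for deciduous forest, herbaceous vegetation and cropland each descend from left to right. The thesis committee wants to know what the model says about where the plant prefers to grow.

Map every pixel's maximum class score beside predicted suitability before naming any preferred habitat.

Question 1. Why not conclude that the herb avoids all three classes?

A low consensus score can signify little cover or disagreement between source maps. Moreover, for the region's invasive herbs and shrubs, suitability mostly falls as influential scores rise, even in contrasting classes. The evidence is an informal reading of curves and maps, but it makes avoidance an unsafe conclusion.

Question 2. How is the comparison made?

The student checks the marginal curves, beginning with classes exceeding 5% permutation importance. She then masks open water and keeps the largest score at each pixel. With the two maps side by side, she looks for suitable sites where even that score is low. No fixed cutoff applies.

Question 3. What should the committee be told?

She should expect many such sites, though they do not prove classification error, as both maps use the same layers. If suitable sites concentrate there, she should report high suitability where cover is uncertain or mixed, and assign no habitat preference from the curves.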